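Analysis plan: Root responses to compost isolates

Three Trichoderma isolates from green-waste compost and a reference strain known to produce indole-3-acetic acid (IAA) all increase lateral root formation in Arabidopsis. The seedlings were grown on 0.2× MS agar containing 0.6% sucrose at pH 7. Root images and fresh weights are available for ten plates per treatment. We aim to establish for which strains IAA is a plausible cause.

The usual first choice would be a Salkowski reading of rich broth supplemented with tryptophan. We will not rely on it. The reagent responds to other indoles, and, more importantly, even our reference strain may yield no detectable IAA in dilute MS despite added tryptophan and a clear root response.

**Cultures.** The primary comparison will be liquid assay medium against potato dextrose broth. Every strain will be tested, since close relatives can differ. After 48 hours, mycelium will be split into fresh medium containing 0 or 10 mM tryptophan for a further 48 hours. Uninoculated media will serve as blanks, and IAA-spiked media as recovery checks.

**Chemistry.** Filtrates (30 mL, adjusted to pH 3) will be extracted in darkness with ethyl acetate (15 mL), dried and reconstituted in 50 µL. Aliquots of 5 µL and indole standards will be separated on silica using hexane, ethyl acetate, isopropanol and acetic acid (40:20:5:1). Plates will be sprayed with van Urk and Salkowski reagents (1:3) and held at 90°C for seven minutes. Because other metabolites co-migrate, "probable IAA" will require agreement in position and colour, together with enhancement by tryptophan.

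**Activity.** DR5::GUS seedlings will receive extract, solvent or IAA for 24 hours before leaves and roots are stained and scored. Co-culture will not substitute, as it can suppress this auxin reporter in primary root tips even as branching rises.

**Interpretation.** IAA will be considered plausible where MS extracts pass both tests. A positive confined to broth will show that the assays work and the strain is capable, while leaving production on plates unsupported. Such strains will proceed to divided plates with carbon dioxide controls to assess volatiles. Benefits will be checked in soil, where they can reverse.

**Limits.** Negatives will mean below detection, with mass spectrometry used for identity or traces. The design cannot identify which medium component matters or exclude production induced by living roots.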